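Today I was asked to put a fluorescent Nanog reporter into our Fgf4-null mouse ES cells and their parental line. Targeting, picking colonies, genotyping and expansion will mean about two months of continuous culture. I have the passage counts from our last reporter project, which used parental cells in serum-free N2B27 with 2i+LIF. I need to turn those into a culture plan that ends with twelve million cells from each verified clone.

The two months are what matter here. My instinct is that losing FGF4 should cost nothing when MEK is inhibited anyway, but these mutants can become very slow during extended culture in serum-free 2i+LIF. Nobody has established why. I could easily blame the reporter insertion and throw away good clones, and a healthy first few days would tell me little about later growth.

First, I will put the mutants on fibronectin in 2i+LIF with 10% fetal bovine serum before targeting begins, and maintain them that way. PD0325901 stays at 1 µM, CHIR99021 at 3 µM and LIF at 10 ng/ml. The parental clones can remain serum-free.

Second, I will count at every split, since serum may only partly restore growth. Fold expansion F is harvest divided by input, and doubling time over an interval t is t × ln(2)/ln(F). I won't dilute a clone beyond 1:F.

Third, I will size the last expansion from each clone's latest counts. With k passages remaining, I need to seed at least twelve million/F^k cells. If F were three, two passages would require about 1.4 million.

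Fourth, I will withdraw serum at least one day before any reporter experiment, so that its signals do not obscure those from the cells. For close comparisons, I will give parental controls the same serum exposure and withdrawal.

Fifth, I will plot cumulative doublings for both genotypes throughout. The slowdown is a practical observation from a single laboratory and background, so I must measure its size and timing here. If growth drops, I will compare sister wells with and without serum in independent clones.

Should any stage have to be serum-free, I will bank beforehand, keep that stage short and hold a backup in serum. I would budget for lower yields, gentler splits and longer waits. I cannot count on recombinant FGF4 instead, because growth rescue under MEK inhibition still needs testing.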